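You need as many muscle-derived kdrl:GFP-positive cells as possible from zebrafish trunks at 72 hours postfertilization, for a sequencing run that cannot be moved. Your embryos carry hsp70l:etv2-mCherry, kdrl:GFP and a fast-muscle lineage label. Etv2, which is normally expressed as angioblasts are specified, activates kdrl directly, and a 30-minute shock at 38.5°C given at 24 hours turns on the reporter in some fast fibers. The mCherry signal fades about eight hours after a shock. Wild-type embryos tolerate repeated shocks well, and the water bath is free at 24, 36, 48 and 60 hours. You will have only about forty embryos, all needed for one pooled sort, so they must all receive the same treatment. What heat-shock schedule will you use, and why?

A shock at 24 hours turns on kdrl:GFP in some fast fibers, and the mCherry signal is gone about eight hours later. Since Etv2 activates kdrl directly and the bath is free, the tempting schedule is all four shocks, to renew the protein and give more fibers a chance.

Were that schedule to yield fewer cells, the most probable reason would be that the later pulses reached muscle that could no longer respond while continuing to harm the embryos. Direct activation still requires accessible chromatin and suitable partners. Etv2 normally acts on early, unsettled cells, and fast fibers are young at 24 hours but considerably more mature by 36 and 48. I expect their responsiveness to fall steeply, and the only evidence of success is at 24.

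The tolerance of wild-type embryos covers heat alone. These embryos would also receive repeated, body-wide doses of a potent vascular regulator, which could disrupt circulation, cause edema and degrade the trunks. With forty embryos treated alike, that cost would fall on the entire sort. Little gain with some added harm seems a likely outcome.

Against this, one pulse might wear off before 72 hours. However, the fading of mCherry marks the loss of the trigger, and need not mean the response has ended. Etv2 normally acts transiently and hands over to other endothelial factors that maintain kdrl. GFP is also stable enough to outlast the pulse considerably. Some fibers may revert, but I doubt that enough would to justify repeated dosing.

A second shock at 36 hours is the most defensible addition, although it already falls twelve hours beyond the only time known to work. Splitting the embryos to find out is ruled out, and lengthening the first shock would be another untested change.

I will give one 30-minute shock at 38.5°C at 24 hours, then keep the embryos at normal temperature until sorting. I will stage them by morphology beforehand and confirm that their medium reaches the target temperature. I am fairly confident this beats four shocks, and less certain that it beats two.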